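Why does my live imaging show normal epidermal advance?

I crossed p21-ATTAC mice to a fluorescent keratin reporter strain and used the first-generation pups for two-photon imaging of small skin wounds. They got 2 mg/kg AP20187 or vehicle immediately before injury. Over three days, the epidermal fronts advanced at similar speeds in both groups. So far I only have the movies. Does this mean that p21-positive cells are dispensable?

You cannot tell yet, because the reporter cross left every carrier with just one ATTAC copy. A single dose that delays repair in homozygotes can fail in heterozygotes, probably because they make too little caspase. Better imaging cannot compensate for cells that never died.

Intercross the carriers and select reporter-positive pups with an assay that distinguishes the inserted from the empty ATTAC locus. About a quarter will be homozygous, so plan on four reporter-positive pups per mouse needed. Repeat your drug and vehicle regimen in these, ideally with heterozygous siblings and drug-treated reporter-only controls.

Keep injecting at injury. Cells at the edge translate stored p21 mRNA as soon as 90 minutes afterward, and removing them days later misses their main contribution. Track front advance and area relative to day 0 through day 3. In companion animals, stain p21 protein at 24 hours, counting the dermis separately because keratinocytes may be spared.

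This dosage effect rests on little evidence, and not every lab sees the same thing. Those counts will show whether it applies to your cross.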